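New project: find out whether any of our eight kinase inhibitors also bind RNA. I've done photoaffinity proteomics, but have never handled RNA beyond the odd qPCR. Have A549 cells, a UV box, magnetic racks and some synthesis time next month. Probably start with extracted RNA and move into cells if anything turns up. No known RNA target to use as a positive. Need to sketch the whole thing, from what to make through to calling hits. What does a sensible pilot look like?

I'd make two or three probes and test all eight inhibitors as competitors.

1. Choose distinct scaffolds, favouring basic, planar ones. Attach a minimal diazirine-alkyne at a solvent-exposed position, and make a matched ligand-free control. Avoid preinstalling desthiobiotin, since it or its linker can capture enough unrelated RNA to hide targets.
2. Prepare DNase-treated A549 RNA (RIN above 8), using RNase-free reagents.
3. Build a positive control from a published aptamer and its photoprobe, and first confirm by qPCR that capture is competable and well above housekeeping RNAs.
4. Refold 10 µg RNA in magnesium-containing buffer, add 10 µM probe and irradiate at 365 nm for 10 minutes on ice.
5. Click on biotin using THPTA, briefly because copper degrades RNA, then clean up and capture on streptavidin.
6. Sequence rRNA-depleted triplicates of input, probe, ligand-free control and probe plus tenfold parent.
7. With DESeq2, require log₂ enrichment above 0.5 over the ligand-free control, since real effects can be modest, and loss on competition (FDR below 0.05).

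Confirm hits by qPCR and an untagged binding assay before moving into cells.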